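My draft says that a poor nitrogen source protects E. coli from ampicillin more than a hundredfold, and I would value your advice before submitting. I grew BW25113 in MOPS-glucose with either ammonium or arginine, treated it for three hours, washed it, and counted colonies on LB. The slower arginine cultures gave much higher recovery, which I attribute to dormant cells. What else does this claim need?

It needs a survivor count made in the treatment media. Injured cells from fast cultures can fail on LB, lowering counts by one or two orders of magnitude, while slow cultures may plate normally. That could explain most of your protection, although few strains have been checked.

1. Wash samples taken before and after ampicillin, and resuspend each to its original volume in its own antibiotic-free MOPS medium.
2. Make six tenfold series per sample in that medium, extending to wells that stay clear. Include independent cultures.
3. Incubate at your growth temperature without letting wells dry. Allow a lag plus roughly 28 doublings, and score once the pattern stops changing.
4. Obtain most probable numbers from a table or calculator, and express survival as after divided by before.
5. Spread the same suspensions on LB. Compare liquid and colony counts separately for ammonium and arginine, and use the liquid values if the discrepancy differs.

Remove the dormancy claim unless imaging supports it, because survivors may have been growing when the drug arrived. If you submit with plates alone, report recovery on LB and say that killing may differ far less.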